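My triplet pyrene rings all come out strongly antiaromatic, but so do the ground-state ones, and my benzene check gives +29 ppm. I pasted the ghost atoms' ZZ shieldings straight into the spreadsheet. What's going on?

You've missed a sign change. The program prints shieldings, and NICS is the negative of the shielding, so multiply the whole column by -1. Your benzene then becomes -29 ppm, just what you'd expect for NICS(1)zz, and ground-state pyrene becomes aromatic. Its two end rings should be clearly more negative than the two middle ones. Those calculations don't need repeating.

The triplet needs a second look, though. If you pasted it the same way, the correction makes it strongly aromatic too, whereas I'd expect the lowest triplet to lose much of that aromaticity or turn antiaromatic. First compare a raw output value with your spreadsheet, in case that column was already negated or came from the singlet file. A negative raw shielding means antiaromatic.

If the raw triplet shieldings really are large and positive, check that the NMR step itself used charge 0, multiplicity 3 and an unrestricted method. The output should show two more alpha than beta electrons and an S squared value close to 2. Numbers nearly identical to the ground state suggest that it ran as a singlet. If the spin is right, test whether you converged on a higher triplet (Stable=Opt in Gaussian), and repeat the optimization and NMR if a lower solution turns up. The triplet should lie roughly 2 eV above the ground state.

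Also confirm that pyrene lies in the xy plane in the orientation used for the tensors, since ZZ has to be perpendicular to the rings. Gaussian can rotate pyrene into another plane even when benzene comes out fine, and NoSymm prevents that. If it was rotated, just read the component along the ring normal from your existing output. Should the triplet still look odd, a current density plot from ACID or GIMIC will show which way the currents run.

Keep raw shieldings and NICS in separate labeled columns, so nothing gets flipped twice.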